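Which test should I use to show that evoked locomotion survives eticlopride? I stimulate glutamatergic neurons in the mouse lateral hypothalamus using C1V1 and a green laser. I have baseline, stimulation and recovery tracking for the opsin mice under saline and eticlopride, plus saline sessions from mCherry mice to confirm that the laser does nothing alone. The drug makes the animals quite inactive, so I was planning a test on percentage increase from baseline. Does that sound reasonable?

No test on those sessions can establish survival, because you also need mCherry mice on eticlopride. Your saline controls describe undrugged animals only. A drug can change the response to the laser itself, so your opsin mice could speed up even with the circuit's effect fully blocked.

Give both groups both injections, balancing order, allowing washout and matching light power and experience. Then work through these steps.

1. Compute stimulation minus baseline in centimetres per minute. Percentages exaggerate small movements in nearly still mice.
2. Compare that change between drug and saline in the mCherry mice. Pooling their sessions can conceal a response.
3. Estimate the opsin-minus-mCherry difference in mean change under each treatment, with confidence intervals. Only a reliably positive difference under eticlopride supports survival, and an inconclusive one does not prove blockade.
4. Test weakening through the group × drug × phase interaction.

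Flashes might rouse drowsy mice, but that explanation is untested, and the evidence for the artefact is limited to raclopride in one setup. Step 2 checks it in yours.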